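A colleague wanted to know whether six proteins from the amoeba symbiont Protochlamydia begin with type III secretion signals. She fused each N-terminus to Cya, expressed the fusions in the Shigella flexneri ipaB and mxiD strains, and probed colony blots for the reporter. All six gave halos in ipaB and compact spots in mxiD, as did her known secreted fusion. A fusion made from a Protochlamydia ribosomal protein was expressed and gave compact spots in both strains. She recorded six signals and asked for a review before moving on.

Most people would compare the two blots and make their calls straight from the halos. For these six candidates, that is the right approach.

Plate reading goes wrong when a candidate without a halo is written off. An expressed fusion can be secreted without making a visible halo, even when the plate controls work. Any such candidate needs a liquid-culture test, with its supernatant band judged against how much fusion the cells made. Here, however, every candidate gave a halo in ipaB alone, so none of her calls needs that retest.

The review can follow the ordinary steps.

1. Check the plate controls. The known secreted fusion spread beyond the ipaB colonies, while the ribosomal fusion did not. The latter was included as a cytosolic control, and it behaved as intended.
2. Confirm that each candidate is expressed in mxiD, the strain that cannot secrete. The compact Cya spots show that it is, so the comparison between strains is meaningful.
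3. Look for a halo in the constitutively secreting ipaB strain and none in mxiD. Release from both would have left the route of export in doubt, but all six depend on a working secretion apparatus.
4. Enter "signal" for each candidate, and name the colony blot as the supporting assay.
5. Keep the conclusion within what was measured. Shigella recognizes these N-terminal segments as secretion signals. Whether Protochlamydia delivers the full proteins into its amoeba host requires separate evidence, such as localization in host cells.

False positives appear to be uncommon in this assay, although the rate may depend on the source organism. Her ribosomal fusion is the right kind of check, and she would need more cytosolic fusions if she wanted to quote a rate.

Her six calls stand, and she can move on without growing liquid cultures.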